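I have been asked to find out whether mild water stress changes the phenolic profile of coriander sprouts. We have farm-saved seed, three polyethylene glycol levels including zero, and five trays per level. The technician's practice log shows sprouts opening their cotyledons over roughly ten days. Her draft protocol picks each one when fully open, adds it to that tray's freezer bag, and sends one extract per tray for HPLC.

Each bag would fill first with fast sprouts and then with slow ones. They would look alike, but sprouts reaching one stage a week apart can differ chemically more than treatments make them differ, and can respond differently. If stress delays germination, it also changes the bag's mixture, which I could mistake for a metabolic response.

So I need separate early and late samples from every tray. I'll germinate about 200 seeds to fix two windows, then sow enough for the smaller cohort to yield 0.1 g dry. We'll pick daily at full expansion, taking the same organs, and count, measure, freeze-dry and weigh each cohort separately.

For each compound and class, I'll fit treatment, cohort and their interaction, with tray random because its two samples aren't independent. I'll compare treatments within cohorts and report their dry-mass shares.

The evidence is thin and comes from melon, so I'll pilot this in coriander, pooling only if both composition and responses agree. Matching totals won't settle that, since opposing differences can cancel. Nor can I attribute a cohort effect to speed rather than exposure time or genotype.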